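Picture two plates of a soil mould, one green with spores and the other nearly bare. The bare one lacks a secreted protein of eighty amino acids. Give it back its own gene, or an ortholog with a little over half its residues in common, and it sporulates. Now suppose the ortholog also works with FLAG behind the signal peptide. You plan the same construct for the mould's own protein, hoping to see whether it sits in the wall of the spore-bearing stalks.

Would a bright outline around the stalk convince you that your construct works? An inactive protein can give you that outline too. With small secreted fungal proteins, the very same tag in the very same place can be harmless to one ortholog and inactivate the other, and the inactive one can still travel to the proper compartment.

So you count spores. Take about three independent mutant lines carrying the new fusion, and grow them next to the untagged complement, the empty-vector mutant and the wild type. Keep the host, signal peptide and regulatory sequences the same. You are looking for counts like those of the untagged complement.

What if the plates stay bare? Blot the culture supernatant. If there is much less fusion than untagged protein, work on expression. If there is plenty, your first move is to try another tag, position or ortholog.

Here you already own a working tagged ortholog. So if the new fusion fails, image that one beside an untagged control, and assign the compartment where it and the untagged native protein agree on fraction blots with markers.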